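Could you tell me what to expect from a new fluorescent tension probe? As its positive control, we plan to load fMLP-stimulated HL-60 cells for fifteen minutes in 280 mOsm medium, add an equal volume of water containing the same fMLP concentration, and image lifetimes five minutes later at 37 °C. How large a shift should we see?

Possibly none, because your control assumes that applying a stress guarantees the response. Anything able to compensate may hold steady under moderate stress. Your cells might do so through membrane reserves or volume regulation, though nobody has settled how. A flat lifetime could then lead you to discard a probe that was reporting correctly.

You will reach 140 mOsm, where stimulated HL-60 cells can stay polarized with no detectable change in tether force. At 70 mOsm, expect force to climb from about 38 pN to 55–60 pN and polarity to disappear. Results vary between labs, so check yours. Try one, two and three volumes of water at constant fMLP, measuring tether force in the same cells beforehand and at five minutes. Judge the probe at the mildest dilution that reliably increases that force.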